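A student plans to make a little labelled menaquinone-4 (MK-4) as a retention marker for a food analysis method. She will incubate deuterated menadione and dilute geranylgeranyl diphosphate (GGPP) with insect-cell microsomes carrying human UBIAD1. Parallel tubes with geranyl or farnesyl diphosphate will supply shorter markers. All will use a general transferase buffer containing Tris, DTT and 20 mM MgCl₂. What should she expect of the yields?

Magnesium can push one enzyme's reactions in opposite directions, depending on the donor.

**Which yields should this buffer favour?** Expect it to boost the shorter products but reduce MK-4, as it does in these microsomes at 100 nM GGPP.

**Is that universal?** No, results differ between labs. Purified, yeast-expressed UBIAD1 given 10 µM GGPP is stimulated by magnesium and prefers lower pH.

**What should she do?** She should start GGPP without added magnesium, titrate each donor from zero to 30 mM, compare pH 7.0 with 8.5, and make each marker under its best conditions.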